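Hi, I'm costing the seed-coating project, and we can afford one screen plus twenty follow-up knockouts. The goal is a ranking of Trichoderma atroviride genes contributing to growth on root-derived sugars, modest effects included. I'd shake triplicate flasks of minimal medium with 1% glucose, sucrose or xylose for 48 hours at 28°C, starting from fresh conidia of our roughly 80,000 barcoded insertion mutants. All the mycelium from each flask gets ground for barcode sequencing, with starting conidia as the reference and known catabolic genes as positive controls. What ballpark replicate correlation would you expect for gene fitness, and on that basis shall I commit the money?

About 80,000 insertions across roughly 12,000 genes gives several per gene, although some will be intergenic. That is workable coverage. Grinding all the mycelium avoids sampling an unrepresentative piece, and the starting conidia account for unequal initial abundance. The harder requirement is that each barcode multiply according to its own mutant's ability to use the sugar.

Trichoderma conidia do not remain separate as they grow. In shaken flasks, germlings can clump into pellets and fuse, allowing defective nuclei to draw on their neighbors' enzymes and metabolites. Since nearly every neighbor has a working copy of any given disrupted gene, this could shrink real defects toward zero. Even without fusion, growth depends on pellet size and on whether a germling ends up at the surface or in the starved interior. Harvesting everything records that chance variation faithfully but cannot undo it. Triplicates reduce the noise somewhat, while leaving the masking intact.

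Replicate correlation could therefore be poor. Something below 0.5, possibly near zero among modest effects, is a prudent planning guess, though these facts cannot support a firm forecast. Even a high value could be driven by a few severe mutants, such as those that never germinate. Known catabolic genes might likewise drop out while subtler defects disappear, so their success would not validate the ranking. With only one screen, the twenty knockouts could be spent largely on noise.

A small pilot can test this directly. Take a few dozen barcoded mutants isolated from the library, measure their growth separately, and then grow them mixed in triplicate at the planned total density and conditions, using one sugar. The set should contain some with modest defects, each kept rare among normal growers. If defects of around 10 to 20% are recovered reproducibly and in roughly the right order, at conidial numbers per mutant resembling the full screen, fund the screen. If they are flattened or scrambled, redirect the budget to a smaller arrayed screen with mutants in separate wells.

Hold the main money until that pilot is read.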